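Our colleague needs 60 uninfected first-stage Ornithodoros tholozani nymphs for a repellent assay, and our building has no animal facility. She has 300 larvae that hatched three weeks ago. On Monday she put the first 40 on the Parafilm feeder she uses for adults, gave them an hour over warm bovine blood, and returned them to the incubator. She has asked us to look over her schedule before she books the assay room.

The booking should wait, because that meal will probably yield few nymphs. These larvae need blood to moult, but they seem too small to attach and feed through a membrane. They do engorge when left submerged in blood overnight.

She should check Monday's larvae and offer the flat ones another meal after a week. The others can start now, being within 14–32 days of hatching. Each group of five goes directly into 100 µL of heparinized bovine blood in a 1.5 mL conical tube, which spends the night in a 35°C water bath. The blood must be Borrelia-negative by PCR and no more than a week old. Next morning she should remove it, wash the larvae three times in phosphate-buffered saline, and dry them on tissue. Engorged larvae go singly into ventilated tubes, in darkness at 25°C and 80% relative humidity.

The best duration is unknown, so she should time a few tubes first and expand once nymphs appear. Her repellent report should describe the rearing, since any effect on later behaviour is unknown.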